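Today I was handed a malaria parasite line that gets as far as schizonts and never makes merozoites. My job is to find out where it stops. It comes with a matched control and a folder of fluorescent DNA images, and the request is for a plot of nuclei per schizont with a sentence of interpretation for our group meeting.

What would I actually be counting in that folder? These parasites pull chromosomes apart without opening the envelope, and their last nuclear division coincides with segmentation, which this line never completes. Two spots could easily share a nucleus. My plot might look normal with about half the nuclei missing.

So I need two plots, one of Giemsa nuclear bodies and one of Hoechst foci. I will smear every two hours until the control is past maturity, in case the line is merely slow, and log merozoites separately. A matching late aliquot gets Hoechst 33342 for ten minutes at 37°C. Flow cytometry will tell me whether replication finished.

I will score 100 schizonts per stain and line in three independent runs, with shared bins whose highest generally requires the last division in controls. Segmented controls should give similar counts either way, or my scoring is off.

If DNA content is normal, many foci with few nuclei would point me to the final division, few of both to segregation, and normal counts to segmentation. The precedent is thin, though, and Giemsa could lump nuclei together. I will say "consistent with" until I have seen the envelopes.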